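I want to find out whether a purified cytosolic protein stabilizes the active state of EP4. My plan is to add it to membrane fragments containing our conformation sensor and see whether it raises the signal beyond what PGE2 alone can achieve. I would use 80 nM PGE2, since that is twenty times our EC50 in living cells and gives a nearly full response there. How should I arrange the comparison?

The natural first move is to compare 80 nM with and without protein. However, fragmentation often lowers EP4 affinity, even in unchanged buffer. With an EC50 10 to 30 times higher, that dose gives only about 40 to 70% of maximum, so tighter binding could masquerade as a higher ceiling.

First titrate PGE2 in eight half-log steps from 1.2 nM to 4 µM. Include living cells to check the loss yourself, since labs disagree about it. Then repeat the fragment curve with and without protein, comparing confirmed plateaus and EC50 values separately.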